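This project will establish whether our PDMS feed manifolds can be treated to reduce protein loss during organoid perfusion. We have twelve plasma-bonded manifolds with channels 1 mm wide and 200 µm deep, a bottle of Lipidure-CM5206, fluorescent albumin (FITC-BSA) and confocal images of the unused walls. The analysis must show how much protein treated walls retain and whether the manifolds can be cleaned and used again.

Protein adsorption on PDMS treated with this MPC polymer depends on the solvent used to apply it. A deposit from pure ethanol can leave adsorption essentially unchanged. Chloroform-rich solvent gives lasting protection, probably because chains enter the swollen rubber and are caught when it contracts.

**Groups.** We will assign four manifolds each to no treatment, polymer in ethanol, and polymer in 1:9 (v/v) ethanol/chloroform. The last is our intended working preparation. The two coated groups will never be pooled.

**Preparation.** Both solutions will be 0.5 wt%, with polymer mass calculated as solvent mass × 0.005/0.995. Thus 1 mL absolute ethanol plus 9 mL chloroform takes about 71 mg. We will fill and empty the channels in a fume hood using glass and PTFE, after finding a brief contact time that neither distorts nor delaminates a spare piece. Manifolds will be vented overnight and held under vacuum until their dimensions recover and their mass is stable, because retained chloroform harms cells. Sterilisation and a buffer rinse will follow.

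**Measurement.** Each channel will receive medium containing 0.2 mg/mL FITC-BSA at 5 µL/min for three hours. After a water rinse, we will image all walls at identical confocal settings, including unexposed walls for background.

**Primary outcome.** Residual adsorption will be (coated − background)/(untreated − background), reported for each manifold. A value near one means no protection. We expect only the ethanol/chloroform group to fall clearly below one.

**Reuse.** The blocking should tolerate ethanol washes and heat sterilisation. We will confirm this by repeating the assay after our own cleaning routine.

**Limits.** Support for the recipe is narrow, covering one polymer grade and labelled albumin, so we will assume no particular fold reduction. Before connecting organoids, we will measure outlet recovery of each growth factor at its working concentration.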